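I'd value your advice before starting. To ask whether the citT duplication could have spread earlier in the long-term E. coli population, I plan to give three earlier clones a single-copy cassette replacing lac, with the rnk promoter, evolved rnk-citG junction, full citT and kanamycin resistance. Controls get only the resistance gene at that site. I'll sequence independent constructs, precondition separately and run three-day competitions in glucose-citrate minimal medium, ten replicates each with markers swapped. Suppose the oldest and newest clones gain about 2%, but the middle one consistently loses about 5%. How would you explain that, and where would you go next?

The duplication works by putting citT behind the rnk promoter, so it is expressed aerobically. CitT imports citrate in exchange for dicarboxylates such as succinate, and whether that pays depends on the cell's metabolism. Could sitting at lac distort things? You keep the natural promoter and junction at single copy, and lac and cit lie at broadly similar distances from the origin, so expression should be similar. All three clones also share the site, so a modest offset wouldn't readily explain one changing sign.

With sequenced independent constructs and swapped markers, I'd read this as epistasis. The middle clone carries something that makes citT expression costly, and the newest either lacks it or has compensated. Activation could have been weakly favoured early, though usually lost to drift or fitter competitors, and selected against in that middle background.

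Next I'd compare the genomes and test neighbouring clones to locate the switch. Then swap candidate alleles in both directions, starting with TCA cycle, glyoxylate and dicarboxylate transport genes, and repeat the competitions.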